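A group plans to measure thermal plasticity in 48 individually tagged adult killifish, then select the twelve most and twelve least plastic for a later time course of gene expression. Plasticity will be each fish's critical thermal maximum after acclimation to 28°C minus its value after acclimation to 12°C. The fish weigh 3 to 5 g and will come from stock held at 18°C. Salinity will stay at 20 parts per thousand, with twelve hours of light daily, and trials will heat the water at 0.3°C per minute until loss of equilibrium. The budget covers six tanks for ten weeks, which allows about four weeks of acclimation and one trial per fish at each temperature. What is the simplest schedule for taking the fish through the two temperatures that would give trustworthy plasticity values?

What must the schedule achieve? It must rank individuals correctly, since the aim is to pick the extremes. An error shared by every fish leaves that choice intact, whereas one that differs between fish can change it.

Should I send half through each order, as is customary? That would help estimate average plasticity. But the first trial is a near-lethal heat exposure, which might harden or injure a fish. Any lasting shift in the second measurement would be added to plasticity in cold-first fish and subtracted in warm-first fish, so the extremes could partly reflect order. I could correct for that statistically, but a single order avoids the need.

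Which order is safer? Warm first exposes the fish to their highest trial temperature and then asks them to recover and acclimate across 28 − 12 = 16°C in the cold, where adjustment is slow. Slow acclimators could look unplastic. Cold first requires only 18 − 12 = 6°C of cooling, and puts the large adjustment and the recovery in warm water, where four weeks should suffice. Heat hardening usually fades within days.

Does anything else threaten the ranking? Fish of 3 to 5 g track heating at 0.3°C per minute closely, salinity and day length are constant, and tagging wounds have weeks to heal. Warmth could bring some fish into breeding condition, but that risk comes with either order. Tank differences could matter, and one trial per temperature leaves measurement noise that no schedule removes.

What would I do? I would take all the fish through 12°C first and 28°C second, with 48 ÷ 6 = 8 per tank. The acclimations use 4 + 4 = 8 weeks, leaving 10 − 8 = 2 for gradual temperature changes, trials and a few days of recovery after the first test. My two precautions would be to use one observer, blind to earlier scores, and to check for tank effects before selecting fish.

I am fairly confident that this is the best simple schedule. I expect the selected groups to differ truly in plasticity, though by less than measured, because some fish will reach the extremes by chance.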